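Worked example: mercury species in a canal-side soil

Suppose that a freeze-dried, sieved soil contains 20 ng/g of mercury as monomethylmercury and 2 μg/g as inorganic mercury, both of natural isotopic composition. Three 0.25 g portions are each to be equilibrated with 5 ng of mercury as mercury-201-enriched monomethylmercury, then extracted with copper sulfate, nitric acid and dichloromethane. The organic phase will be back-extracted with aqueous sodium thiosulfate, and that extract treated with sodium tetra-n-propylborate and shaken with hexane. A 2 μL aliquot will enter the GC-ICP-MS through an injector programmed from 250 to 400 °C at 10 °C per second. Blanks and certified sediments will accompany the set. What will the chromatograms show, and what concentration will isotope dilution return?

Each portion holds 5 ng of native mercury as monomethylmercury, matching the spike. Expect a strong methylpropylmercury peak with a 202/201 ratio of roughly 0.27. Most inorganic mercury stays out of the dichloromethane, and any carryover elutes later as dipropylmercury.

Could the acid, derivatisation or hot injector break down monomethylmercury? Slight breakdown might add an early elemental mercury peak or a little dipropylmercury. To bias the concentration, however, it would have to remove native and enriched molecules unequally. Once equilibrated, they share every loss, so their ratio is preserved, and the inorganic peak does not enter the calculation. Isotope dilution will return about 20 ng/g of mercury as monomethylmercury.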